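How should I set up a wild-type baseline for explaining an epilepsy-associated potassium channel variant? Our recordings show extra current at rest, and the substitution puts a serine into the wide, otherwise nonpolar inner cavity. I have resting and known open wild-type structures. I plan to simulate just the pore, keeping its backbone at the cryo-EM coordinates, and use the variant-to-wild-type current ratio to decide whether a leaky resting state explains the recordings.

Drop the backbone restraints before production. A wide nonpolar cavity can stop ions by dewetting, which may require its helices to pack closer and rotate hydrophobic side chains inward. Prevent that motion and resting wild type may conduct like an open channel, hiding the very leak you want to detect.

Apply these steps identically to resting wild type, the variant and the open control.

1. Minimize and equilibrate for about 50 ns with backbone restraints of 1000 kJ/mol/nm², so water fills the cavity.
2. Switch off all protein position restraints and run at least 200 ns without a field. Continue until cavity water count, Cα distances across the inner helices, lining side-chain orientations and hinge hydrogen bonds stop drifting. This step matters most.
3. Verify that any compaction is small, reproducible and missing from the open control, and that the tetramer holds together.
4. Collect five to ten unrestrained replicas of roughly 1 µs at 300 mV in 1 M KCl. Use E = V/Lz, with Lz the box height, and I = Ne/t, for N net crossings in time t and elementary charge e.
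5. Look for lipids slipping between subunits, since they can dry or collapse a pore. If they do, add cavity dummy atoms that weakly repel only lipid tail carbons. Confirm that water and current match unmodified replicas without entry, and report the entry.
6. Check that hydration is similar at 150 mV and 0.15 M salt.
7. Optionally, rerun with restrained inner helices to quantify the effect of relaxation. Report deposited and relaxed conformations separately.

Your baseline is non-conducting if hydration and current are both well below the control. It may still hold around half of bulk water density or more. Only then interpret the variant's current.

Support is narrow, mainly BK simulations with CHARMM36m, so check the trend against your recordings. This will not establish the physiological closed state, and may miss gating at the filter or a bundle crossing.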